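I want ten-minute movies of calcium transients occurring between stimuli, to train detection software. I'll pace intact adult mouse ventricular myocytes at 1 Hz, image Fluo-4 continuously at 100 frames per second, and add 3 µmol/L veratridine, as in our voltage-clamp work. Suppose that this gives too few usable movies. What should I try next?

Most people would suspect that the camera is missing events, but continuous imaging at your frame rate is ample.

Look instead at where the concentration came from: an assay that measures a target while preventing its downstream effects. When those effects are free to build on each other, altering a tiny share of the target can tip the whole system.

A patch pipette fixes voltage and dialyzes sodium. Your cells have no such protection, so prolonged depolarization and sodium entry probably ratchet calcium upward, beat after beat. Micromolar veratridine carries them past sustained extra transients into irreversible overload. If you took the poor yield for weak induction and added more, you would keep losing cells.

So go down, to about 20 nmol/L. That can produce unpaced transients within minutes, despite being 150 times below your dose. The evidence for the exact value is thin, so log stimulus times and titrate against the number of peaks that fall between them. Increase in small steps if the rhythm stays regular, decrease if cells progressively shorten, and keep a dose that sustains events for your full ten minutes.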